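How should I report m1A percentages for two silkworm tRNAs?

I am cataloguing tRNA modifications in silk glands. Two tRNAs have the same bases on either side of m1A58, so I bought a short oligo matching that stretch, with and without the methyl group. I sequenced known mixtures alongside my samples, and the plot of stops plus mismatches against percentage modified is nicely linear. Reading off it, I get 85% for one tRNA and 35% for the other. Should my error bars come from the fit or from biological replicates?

Neither would capture the largest uncertainty, which is whether your curve applies to either tRNA.

Its slope tells you how often the enzyme stops or miscopies at m1A in that oligo. The rest of the time, it puts in the correct T and you see nothing. In native RNA, this silent bypass can be much more frequent at one site than another, even with matching neighbours. Your two tRNAs could be equally methylated, or their order could be reversed. Replicates would simply repeat the bias.

For now, drop the oligo conversion and do the following.

1. Get the stop rate, a, by dividing reads ending at the 3′ neighbour by all reads covering that neighbour. Get m by dividing mismatches at the site by reads covering the site. Combine them as s = a + (1 − a)m.

2. Check that m1A is responsible, since other modifications can look similar. Correct for background, ideally using methyltransferase knockout material if you can obtain it.

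3. List each occupancy as "at least s, up to 100%", noting that this assumes stopped and read-through cDNAs enter the library equally. Don't describe either tRNA as probably less methylated.

For actual percentages, you need an independent measurement.

4. Pull each tRNA out of the same preparation you sequenced, and submit it for nucleoside LC-MS with an isotope-labelled internal standard. Moles of m1A per mole of tRNA equal (m1A/A) × adenosines per molecule, good to around 10%. Digestion loses positional information, so any additional m1A sites need separate fragments, whose values should sum to the intact total.

5. Divide each s by its measured occupancy. Keep that detection probability for semi-quantitative work on the same site, and recalibrate if you change enzyme or conditions.

This effect has not been surveyed broadly, and folding is an untested explanation. Comparing your two detection probabilities with the oligo slope will show how much it matters in your system.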